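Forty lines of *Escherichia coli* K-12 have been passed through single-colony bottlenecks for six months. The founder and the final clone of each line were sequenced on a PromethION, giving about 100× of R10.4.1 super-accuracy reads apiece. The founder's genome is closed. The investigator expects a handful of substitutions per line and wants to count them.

Nearly every mutation here has just one carrier, so a single missed call erases it from the whole experiment.

Consider how that call arises. A clone has one true base, but its noisy reads show several, and Clair3 sometimes labels even a convincing substitution heterozygous. With `--haploid_precise`, that substitution vanishes without warning. No other line reports the position, so revisiting Clair3's sites never finds it. Noise attracts the same label, so keeping all heterozygous calls distorts the count further.

It follows that positions need another source. Run BCFtools on the same alignments, and filter each caller by its own quality distribution, starting near 0.8 allele frequency. Take the union of sites and tally bases in every line and the founder. Accept a clear majority on both strands, and otherwise record N.

Mutations also strike repeats, so retain those that long reads cover uniquely at normal depth.

Mapping is the starting choice, though it does not always beat assembly. Inspect doubtful lines in polished assemblies. Because this pooling has not been benchmarked, verify several lines with Illumina.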